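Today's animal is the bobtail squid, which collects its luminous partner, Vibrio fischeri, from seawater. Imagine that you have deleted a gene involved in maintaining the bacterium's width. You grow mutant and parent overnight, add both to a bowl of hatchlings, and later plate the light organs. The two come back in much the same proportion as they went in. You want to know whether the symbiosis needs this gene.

Ask yourselves which cells the squid actually met. They had stopped growing, and some shape mutants look quite ordinary in that condition. You might expect growth in the animal to bring out the flaw. But bacteria may cross the host's defenses first and multiply only after reaching shelter. A disadvantage of tens of fold could then appear negligible.

So look at both strains under the microscope, growing and resting, in the medium you use for the inoculum. Then set up two groups of hatchlings. One gets both strains in stationary phase, and the other gets both in exponential phase, timed from their individual growth curves. Keep viable numbers and time in seawater equal.

For every squid, divide the recovered mutant-to-parent ratio by the plated ratio it was offered. Compare the logarithms between groups, and run the same mixtures in broth to catch general growth costs.

The evidence for this masking is slim and comes from the mouse gut, so your second group is how you learn whether it applies to squid. Only two indices near one justify saying the gene contributes little here.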